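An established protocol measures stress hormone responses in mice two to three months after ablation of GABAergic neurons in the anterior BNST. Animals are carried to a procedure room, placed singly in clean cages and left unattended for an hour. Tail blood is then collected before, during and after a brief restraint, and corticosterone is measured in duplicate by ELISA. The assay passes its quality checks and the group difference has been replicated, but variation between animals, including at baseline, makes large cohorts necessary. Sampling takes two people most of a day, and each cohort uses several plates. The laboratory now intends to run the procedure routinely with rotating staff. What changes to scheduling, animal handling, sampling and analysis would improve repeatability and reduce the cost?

The likeliest source of avoidable variation is the hour before sampling. Transport, isolation and a clean cage all raise corticosterone, so the baseline probably catches mice at different stages of recovery. I would move them to a quiet adjoining room at least a day ahead and sample from the home cage within two to three minutes of touching it. Cagemates should be sampled simultaneously or on separate days. If single housing is essential, allow about a week to settle.

That hour could also hide seizures, which raise corticosterone and could contribute to both the scatter and the group difference. Ablating BNST GABAergic neurons can cause epilepsy within one to two months, probably by disinhibiting the basolateral amygdala, and new cages may provoke attacks. The risk with anterior lesions alone is uncertain, so check for unexplained deaths and record video and EEG from some mice in each group through transfer and sampling. If they seize, tell your vet and analyze with and without affected sessions.

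Run sessions in a fixed window, about one to four hours after lights on, when corticosterone is low. Several short mornings with balanced groups are better than one long day spanning the daily rise. Narrow the interval since surgery, and avoid cage changes for three days beforehand.

Give mice a week of brief tunnel or cup handling, and keep waiting animals away from those being restrained. Standardize the restrainer and duration, and stagger starts on a written timetable so one person can manage. Train each operator to collect 10 to 20 microliters from a tail nick within a minute, reopening it for later samples. Keep staff blind, have each test both groups, and record the time from cage disturbance to collection.

Use existing data to choose the fewest informative samples, typically baseline, end of restraint and 60 minutes into recovery. If duplicate variation is consistently below about 10%, run samples in single wells, retaining duplicate standards and a pooled plasma control. That nearly halves plate use. Freeze plasma at minus 80°C and fill whole plates, balancing groups and keeping each mouse's samples together.

Analyze log concentrations with a mixed model accounting for mouse, cage, session and plate, with one prespecified primary contrast. Before switching, compare old and new procedures in a counterbalanced cohort, since the established difference may partly reflect a response to novelty. If it does, and seizures don't explain it, retain the clean cage as a precisely timed challenge after a true baseline. Then recalculate cohort size from the new variance.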